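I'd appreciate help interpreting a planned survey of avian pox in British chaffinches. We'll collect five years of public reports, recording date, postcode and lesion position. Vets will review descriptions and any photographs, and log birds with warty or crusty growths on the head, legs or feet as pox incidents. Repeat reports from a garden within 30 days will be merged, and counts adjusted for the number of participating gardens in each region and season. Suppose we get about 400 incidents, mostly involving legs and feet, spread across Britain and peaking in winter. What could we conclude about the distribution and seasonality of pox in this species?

Each processing step can change what these counts mean. Merging reports limits duplication, and adjusting for participating gardens corrects for coverage. Neither removes the effect of winter feeding and migrant arrivals, which put more chaffinches in view and could alone produce a seasonal peak.

The more consequential step is veterinary labelling, which turns any warty or crusty growth into pox. Occasional errors would matter little, but British chaffinches commonly develop leg and foot growths from Fringilla coelebs papillomavirus and Cnemidocoptes mites, sometimes together. Descriptions and photographs cannot reliably separate these from pox, which is much less commonly confirmed in this species. With mostly leg and foot lesions, these two conditions probably account for most of the 400 incidents, enough to determine both the map and the seasonal curve.

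The survey would therefore show that reported proliferative leg lesions are widespread and most often seen in winter, probably reflecting papillomatosis and mite infestation. It would not establish the distribution or seasonality of pox. Incidents should be logged as skin lesions, with head and leg cases separated. Conclusions about pox would require carcasses or lesion samples from across regions and seasons, examined by histology, poxvirus and papillomavirus PCR, and microscopy for mites.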